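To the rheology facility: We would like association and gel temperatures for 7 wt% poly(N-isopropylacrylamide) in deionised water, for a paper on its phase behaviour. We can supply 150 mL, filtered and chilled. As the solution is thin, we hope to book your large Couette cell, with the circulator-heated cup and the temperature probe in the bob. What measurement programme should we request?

Thank you for the details. In a bulky cell, heat takes time to get around, and the probe need not keep pace with the contents. Any temperature scan turns that difference in timing into a difference in degrees, with a sign set by which warms first.

Because your solution lies between our heater and our probe, a rapid scan could put your published temperatures too low. This shift can occur, although the probe explanation is unproven and experience differs among laboratories. Turbidity is no guide, since cloud points can rise with heating rate while the rheometer onset falls.

Please request ramps at 0.2, 0.5, 1 and 2 °C/min, at 5 rad/s, each on a new loading, plus a thermocouple check in the liquid. We will take the onset only from the slow rates at which it levels off, and verify it at 1 and 30 rad/s. Your paper should call this G′ upturn a pre-gel onset, as it can lie below both gelation and clouding. For the gel temperature, also request isothermal sweeps to locate where tan δ is the same at all frequencies.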